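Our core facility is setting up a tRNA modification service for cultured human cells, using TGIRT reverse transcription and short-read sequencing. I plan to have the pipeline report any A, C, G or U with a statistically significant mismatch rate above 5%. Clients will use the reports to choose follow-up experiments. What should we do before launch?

Find out whether 5% clears the background at each of the four bases. In archaeal tRNA prepared by OTTR-seq, G and C with no known modification mismatch more than A and U, and frequently pass 5% even with a base-specific significance test. Your enzyme and protocol could have a different profile, so measure it directly.

Run unmodified tRNA transcripts through the complete workflow beside cellular samples, at the depth clients will receive. Using mature tRNA alignments, compare each site with the 75th percentile for its reference base under a beta model. Then calculate, for each base, the percentage of well-covered control positions with adjusted p < 0.05 and mismatches above 5%. Those are false calls your clients would receive. Significance alone will not remove them, as sufficient depth makes any consistent excess significant.

If all four backgrounds are far under 5%, launch with your present rule. If G or C passes noticeably more often than A and U, raise its cutoff to 10% and recheck the controls. Then launch with two report tiers, listing high-confidence calls first and weaker significant sites as candidates.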